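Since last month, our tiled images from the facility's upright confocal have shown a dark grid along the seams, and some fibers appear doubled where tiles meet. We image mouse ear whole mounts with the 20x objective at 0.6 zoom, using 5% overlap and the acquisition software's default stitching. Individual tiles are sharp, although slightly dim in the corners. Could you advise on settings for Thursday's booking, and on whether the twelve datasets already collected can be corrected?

The dark grid is most likely vignetting, because 0.6 zoom scans the dim edges of the objective's field. The doubling probably comes from 5% overlap giving the software too little to align, compounded by edge distortion.

On Thursday, use zoom 1.0 and 15% overlap, adjust the frame size to preserve your pixel size, and save the raw tiles. Allow for roughly three and a half times as many tiles. Image a uniform fluorescent slide in each channel for shading correction, at both the new and old zoom. Then run a 3 by 3 test with scan rotation at zero. If fibers still double, ask the facility to check stage and scanner calibration, and whether anything was serviced or updated last month.

The twelve datasets are probably recoverable if the individual tiles were saved. Working on copies, correct each channel with your 0.6 zoom reference, or estimate the shading with BaSiC in Fiji. Restitch using Grid/Collection Stitching with computed overlap and linear blending. For stubborn seams, try affine registration in BigStitcher, although 5% overlap may limit it.

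If you only have fused images, you can reduce the grid but cannot reliably undo the doubling. Exclude a fixed strip along every seam in all groups, since doubled fibers inflate length and branch counts.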